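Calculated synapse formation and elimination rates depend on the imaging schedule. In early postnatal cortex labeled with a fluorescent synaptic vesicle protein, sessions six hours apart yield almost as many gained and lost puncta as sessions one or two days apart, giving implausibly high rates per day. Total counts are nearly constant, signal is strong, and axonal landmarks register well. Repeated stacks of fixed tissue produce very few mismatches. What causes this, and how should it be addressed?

The likeliest cause is that puncta are moving, with each relocation scored as one loss plus one gain. In immature axons, even large puncta can move, split and merge within minutes, adding a nearly fixed number of mismatches to comparisons hours or days apart. Dividing that number by a short interval inflates the daily rate. Short-lived real contacts may also contribute. The fixed control argues against detection noise, but cannot test for transport or animal motion.

To separate these, image every 30 seconds for up to 30 minutes, including two stacks back to back. Movement appears as displacement along the axon, whereas motion artifacts affect the landmarks too. If puncta move, track them only within movies, reporting movement, splitting and merging separately. Keeping only large or briefly stationary puncta will not rescue daily matching, since they can move between sessions. Validate a subset with a postsynaptic marker such as PSD-95, since moving puncta could be synapses, unpartnered terminals or transport packets.

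For existing data, report net density change per field, noting that balanced formation and elimination leave it unchanged. Plotting the fraction lost against interval can reveal fast and slow components, although adding a four to seven day interval may be necessary, and even the slow one can include relocation. Compare groups on identical schedules, and do not convert mismatches to formation and elimination rates. Take particular care across ages, since declining mobility can look like declining turnover.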